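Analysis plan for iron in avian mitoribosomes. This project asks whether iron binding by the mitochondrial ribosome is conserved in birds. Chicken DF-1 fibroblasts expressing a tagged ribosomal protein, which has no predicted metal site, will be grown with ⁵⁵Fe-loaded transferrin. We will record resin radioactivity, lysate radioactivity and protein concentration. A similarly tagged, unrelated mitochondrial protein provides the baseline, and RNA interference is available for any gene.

The primary contrast will be control RNAi against depletion of the predicted ligating proteins at all sites. Provided lysate ⁵⁵Fe per milligram is comparable, a decline toward baseline in resin counts divided by input protein will support specific binding. Blots will track bait recovery and assembly.

ISCU depletion will not decide the question, because the resulting mitochondrial iron overload can increase recovered radioactivity while clusters are being lost. Reports of this are inconsistent and may not extend to birds, so we will first measure lysate and baseline-resin counts in ISCU-depleted cells.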